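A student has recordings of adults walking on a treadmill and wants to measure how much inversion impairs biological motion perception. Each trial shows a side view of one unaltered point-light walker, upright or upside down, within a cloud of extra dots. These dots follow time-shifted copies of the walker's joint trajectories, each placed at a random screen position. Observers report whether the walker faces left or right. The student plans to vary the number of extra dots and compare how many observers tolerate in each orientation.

1. Does the time shifting call for a change of design?

No. The form of time shifting matters when observers must distinguish an intact figure from a temporally scrambled one. If that scrambled figure is made by shifting whole limbs, thresholds can be about equal upright and inverted, probably because both alternatives still look human. Such tasks need the joints inside each limb put out of step. Here, observers judge the facing direction of an unaltered walker. The shifted trajectories are only scattered noise, and there is no scrambled body to reject. The student's ordinary masking design is appropriate.

2. How should the measurement be carried out?

First, give practice in both orientations and confirm that each observer can do the task without noise. Second, present leftward and rightward walkers equally often in random order, varying the starting phase and jittering the position so that no fixed spot reveals the answer. Third, draw noise trajectories equally from both facing directions, and invert them whenever the walker is inverted. Fourth, hold size, speed, duration and mask area constant across orientations. Fifth, run a separate staircase on the number of noise dots for each orientation, interleaving trials or counterbalancing blocks to spread practice effects evenly. Sixth, fit accuracy against dot number and find the 75 percent correct point. Finally, compare each observer's two tolerances and report the average difference with a confidence interval.

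3. How should the outcome be read?

If observers tolerate reliably fewer noise dots with inverted walkers, that is an inversion cost for judging facing direction. Lower numbers mean poorer performance here, because adding dots makes the task harder. If the difference is unclear, the student should examine the fits and the width of the interval, as with any threshold comparison, before concluding that orientation has little effect.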